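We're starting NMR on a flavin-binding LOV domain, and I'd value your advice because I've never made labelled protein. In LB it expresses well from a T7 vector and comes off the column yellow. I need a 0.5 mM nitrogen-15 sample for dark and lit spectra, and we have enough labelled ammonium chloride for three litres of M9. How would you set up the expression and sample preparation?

I'd start with one litre of labelled M9, after a 50 mL unlabelled trial to check yield and colour. For a 15 kDa domain, 550 µL at 0.5 mM needs about 4 mg, so one litre may suffice.

Use 1 g/L labelled ammonium chloride as the sole nitrogen source, 4 g/L glucose, 2 mM magnesium sulfate, 0.1 mM calcium chloride, trace metals, thiamine and antibiotic. Inoculate from an M9 overnight, grow at 37 °C to OD600 0.7, and induce with 0.5 mM IPTG overnight at 18 °C. If yield is poor, transfer washed cells from two to four litres of LB into one of M9 and induce an hour later.

Purify as usual in dim light. If the A450/A280 ratio is below your LB prep's, incubate with excess FMN and remove the surplus by gel filtration. Exchange into 20 mM sodium phosphate, 50 mM NaCl, pH 6.5, with 5 to 10% D2O. Estimate concentration at 450 nm using about 12,500 per molar per centimetre.

Record a fully dark-adapted HSQC at 25 °C, then illuminate with blue light through an optical fibre, and finish with another dark spectrum to check for damage. Measure dark recovery by absorbance beforehand, since you can illuminate outside the magnet if recovery is much slower than acquisition.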